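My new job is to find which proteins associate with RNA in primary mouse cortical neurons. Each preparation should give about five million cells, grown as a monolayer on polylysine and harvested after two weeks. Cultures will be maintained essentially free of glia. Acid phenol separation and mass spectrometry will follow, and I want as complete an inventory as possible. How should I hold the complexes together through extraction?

Most people would ask about glial proteins contaminating the list, but these cultures will have almost no glia.

The real constraint is a small, fixed supply passing through a step that discards most protein not covalently tied on. In any such procedure, the fraction tied limits the yield, and no later care brings back the rest.

By habit I would choose 254 nm UV, which probably ties only a small fraction of bound proteins to their RNA. I can't make up for that with more neurons, so the scarcer binders would drop out. Good RNA recovery wouldn't warn me, because a transcript needs only a few links to reach the interphase.

Mild formaldehyde gives much more protein than UV in HEK293T cells without bringing down abundant non-binders, though that isn't established for neurons. I'll spend early preparations testing 0.1% for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes, against UV, uncrosslinked and no-RNase controls. Equal fractions should show more SRSF1, released only with RNase, and neither actin nor histone H3. If they do, formaldehyde builds the inventory, and UV checks whether my best hits touch RNA directly.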